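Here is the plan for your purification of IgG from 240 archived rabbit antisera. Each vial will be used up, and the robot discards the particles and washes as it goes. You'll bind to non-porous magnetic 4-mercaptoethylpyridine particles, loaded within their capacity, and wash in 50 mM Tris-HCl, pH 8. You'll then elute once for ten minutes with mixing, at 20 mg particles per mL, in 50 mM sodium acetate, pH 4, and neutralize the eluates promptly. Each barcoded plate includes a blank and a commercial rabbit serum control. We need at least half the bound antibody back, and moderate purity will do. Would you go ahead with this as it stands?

Binding at pH 8 suits this ligand, and you are loading within capacity. Some albumin will come along, but moderate purity is acceptable, and rabbit IgG generally tolerates ten minutes at pH 4 followed by neutralization.

Release is less certain. It depends on protonating the pyridine, whose pKa is about 4.8, so that it repels the positively charged antibody strongly enough to overcome hydrophobic binding. Elution at pH 4 works well in columns, but there fresh buffer continually holds the pH and carries released protein away. Your single batch step reaches just one equilibrium. Non-porous particles should reach it quickly, but that does not ensure it favours the solution. At 20 mg/mL, a residual partition coefficient of only 50 mL per gram would leave half the IgG bound, and nothing in the plan establishes that these particles fall below that.

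The pH may also drift upward. Acetate at pH 4 is below its best buffering range, and the ligand, bound protein and residual Tris all take up protons. Consuming just 5 mM would raise the pH by nearly 0.3 units, weakening the repulsion you rely on.

The commercial serum control could reveal a poor yield, but only after that plate's antisera had been consumed and the particles holding the missing antibody discarded. Its eluate alone would not tell you what fraction of the bound IgG came back, either. Recovery may prove adequate, but falling below half is a credible risk, and the loss would be permanent.

I would not start on the archive yet. First run the exact robot protocol on commercial rabbit serum at your intended loading, measuring IgG specifically in the input, unbound fraction, washes and eluate. Proceed if comfortably more than half the bound IgG returns. Otherwise, increase the elution volume or lower its pH until that test passes.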